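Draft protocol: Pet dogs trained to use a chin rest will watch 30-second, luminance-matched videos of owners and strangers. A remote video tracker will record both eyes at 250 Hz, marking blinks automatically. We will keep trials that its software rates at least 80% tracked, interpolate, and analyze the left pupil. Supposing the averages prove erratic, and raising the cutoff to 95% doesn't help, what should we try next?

Comments: Both attempts select on the same built-in rating. Tightening a threshold cannot remove faults that the rating doesn't register, and it won't register those assigned to an open-ended class of acceptable events.

In human recordings on SMI remote systems, that class is the blink. It costs nothing in the tracking ratio and can apparently be any length, so a trial missing over a third of one eye's data can score 98%. Your software may behave differently, but a dog's turned head could likewise be logged as blinking. You would then be averaging long interpolated stretches, and might abandon a real effect. Test this before recruiting more dogs.

1. Export uninterpolated diameters and labels for each eye.
2. Calculate left-eye coverage as samples with a positive diameter and no blink label, out of 7,500.
3. Plot this against the rating, and view both traces wherever coverage is much lower. Long or one-eyed blinks would support the suspicion.
4. Reselect trials on coverage and longest blink. A 5,000 ms limit is a lenient start borrowed from people, so revise it using the dogs' own blink durations.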